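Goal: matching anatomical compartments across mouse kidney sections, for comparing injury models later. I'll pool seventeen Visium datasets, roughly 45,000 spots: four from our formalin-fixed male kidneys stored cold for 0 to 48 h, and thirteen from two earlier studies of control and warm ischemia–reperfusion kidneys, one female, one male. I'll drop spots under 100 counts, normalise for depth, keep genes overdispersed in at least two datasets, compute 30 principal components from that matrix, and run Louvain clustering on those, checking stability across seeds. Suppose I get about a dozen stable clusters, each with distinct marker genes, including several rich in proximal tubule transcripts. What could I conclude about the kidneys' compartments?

I first ask what will dominate those 30 components. Cortex and medulla differ strongly, but these datasets also differ in study, tissue preparation, sex and injury, and nothing in the pipeline aligns them. Depth normalisation cannot remove gene-specific shifts, and selecting genes overdispersed in two datasets leaves their between-dataset differences intact.

Would those shifts be large enough to split a compartment? I think so. Formalin-fixed Visium usually uses probes, whereas earlier studies probably used frozen tissue and poly(A) capture. Proximal tubule is also strongly sexually dimorphic and changes drastically after ischemia. With thousands of spots per section, neighbours will come mostly from the same sample or study. Such clusters would be stable across seeds and have distinct markers, so neither feature reassures me.

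I therefore couldn't conclude that there are a dozen shared compartments. The proximal tubule clusters are probably in large part the same anatomy split by study, sex or injury, though some may reflect real segment differences. I'd tabulate clusters by dataset and map them onto each section, then integrate the components by dataset, for example with Harmony, using genes measured in all, and recluster. I'd accept compartments that recur in the right position with canonical markers, and use uncorrected counts within them for later injury comparisons, keeping each study's own controls.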